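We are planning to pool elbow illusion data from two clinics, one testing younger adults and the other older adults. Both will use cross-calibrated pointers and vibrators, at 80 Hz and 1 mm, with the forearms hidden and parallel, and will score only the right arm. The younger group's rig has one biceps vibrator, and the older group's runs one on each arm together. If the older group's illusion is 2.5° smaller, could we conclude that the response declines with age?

Reviewers will first ask whether the clinics' instruments agree, which your cross-calibration answers.

Less conspicuous is that the groups differ in what happens to a limb that goes unscored. Leaving a limb out of the analysis doesn't leave it out of the participant's perception. When two limbs are held alike, the nervous system probably consults the discrepancy between them as well as each one's own signal. Stimulating one creates a discrepancy, while stimulating both largely does not.

Your younger participants would have both cues to extension, and your older participants mainly the right arm's own signal. The bias runs in the direction of your hypothesis, so you could report an ageing effect between groups whose position sense is identical.

A pointer judgement of one hidden arm is not independent of the other. With parallel forearms, vibrating the second biceps lowers the extension illusion by about 2–3°, turning 12° into 9–10°. That could account for your whole difference. The figure comes from thin evidence in young men, so you can't simply add it back to the older group's scores.

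Have both clinics vibrate only the right biceps, with the same posture and the same three-second flexor contraction of both arms at 30–50% effort before each baseline. If the second vibrator has to run, rotate the left forearm about 90° outward at the same elevation in both clinics, which should cut its influence to around 0.5°. Verify that in an older pilot group, with at least three randomised trials each of left vibration on and off, before attributing any remaining gap to age.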